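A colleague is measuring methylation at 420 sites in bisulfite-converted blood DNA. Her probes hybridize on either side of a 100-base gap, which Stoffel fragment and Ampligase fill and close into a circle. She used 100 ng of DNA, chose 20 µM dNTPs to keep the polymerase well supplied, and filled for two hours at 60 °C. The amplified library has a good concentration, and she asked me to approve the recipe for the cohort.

I would not approve it yet. In this capture, more dNTP can mean fewer inserts, whatever the polymerase Km suggests, and empty circles also raise library concentration. She should start at 5–50 nM and fill for 16 hours at 50 °C. Results differ between labs, so she should check by sequencing a pilot of 5, 50 and 500 nM at both 50 and 53 °C. Among conditions rich in insert-containing reads, she should keep the one covering the most targets. Only about half of an unbalanced panel may prove usable.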